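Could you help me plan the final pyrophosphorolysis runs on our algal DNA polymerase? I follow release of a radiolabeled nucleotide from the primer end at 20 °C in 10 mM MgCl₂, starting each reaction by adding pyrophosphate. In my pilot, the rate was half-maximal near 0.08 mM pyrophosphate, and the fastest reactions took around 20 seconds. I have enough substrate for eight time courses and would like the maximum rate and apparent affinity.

An ordinary titration will do. Special mixing and timing matter when approaching saturation takes more than about 5 mM pyrophosphate, beyond which its magnesium salt comes out of solution. With your midpoint of 0.08 mM, you reach roughly 90% saturation at 0.8 mM, well short of that and with most magnesium still free.

Keep starting with pyrophosphate, using 0.01, 0.02, 0.04, 0.08, 0.16, 0.3, 0.5 and 0.8 mM. Extract an exponential rate from each run, fit k = kmax[PPi]/(Kd,app + [PPi]), and report both constants with their uncertainties.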